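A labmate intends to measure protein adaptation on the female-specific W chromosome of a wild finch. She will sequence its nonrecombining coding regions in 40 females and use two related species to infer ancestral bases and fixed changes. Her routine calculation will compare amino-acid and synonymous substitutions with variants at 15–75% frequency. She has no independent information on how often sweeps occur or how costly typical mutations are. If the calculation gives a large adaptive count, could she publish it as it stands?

She should first see whether the count depends on her window. In simulated, fully linked 500-codon genes with many weakly harmful mutations and frequent sweeps, 15–75% overestimates adaptation by including harmful hitchhikers. Using all unfixed variants from 15% reduces that bias. If finches behave likewise, her count will be inflated. Yet in those simulations 15–75% is better when weakly harmful mutations are few, and both windows tend to underestimate when sweeps are rare and background selection (purging of harmful mutations with linked variation) is strong.

1. Compute the McDonald–Kreitman estimate, kA − kS × R, for both windows, with R = PA/(PS + 1). Here k counts substitutions, P counts variants by derived frequency, A means amino-acid-changing and S means synonymous. Bootstrap whole sequences for intervals.
2. If the estimates agree, the window matters little, though they could share a bias. If they differ, the gap cannot identify the better one, so continue.
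3. Calculate R for low (below 15%), medium (15–75%) and high (above 75%, unfixed) variants, and for all together.
4. Multiply the number of variants found in exactly i birds by i. Average over every i in each class, zeros included, to obtain WA and WS.
5. Bootstrap D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all).

These diagnostics follow the bias in simulations, but their dependability in wild populations is unsettled, so they only suggest what to try first. With D2 strongly negative and D3 small or negative, she should suspect two underestimates and try asymptotic McDonald–Kreitman extrapolation. Otherwise, a clearly positive D1 favors trying the wider window. With D1 near zero, D2 negative and D3 large, she should suspect competing beneficial mutations and try 15–75%.

She should publish both estimates. If the signals conflict or her conclusion changes with the window, she should simulate the finch chromosome and adopt whichever window best recovers the true count.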